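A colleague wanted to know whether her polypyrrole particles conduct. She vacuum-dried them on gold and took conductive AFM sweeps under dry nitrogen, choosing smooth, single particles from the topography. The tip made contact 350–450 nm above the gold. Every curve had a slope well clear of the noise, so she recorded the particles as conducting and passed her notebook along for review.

An I/V slope reflects the particle only when the tip is beyond the reach of leakage to the substrate. That reach can be about 20 nm, so low contacts need insulating and conducting references to set a cutoff. Her measured gaps are hundreds of nanometres across dry, single particles, which puts them well outside that range. Her qualitative conclusion stands, and she can report it as planned. The limit is not consistent between labs, so she should check hers with references if she moves to much thinner particles.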